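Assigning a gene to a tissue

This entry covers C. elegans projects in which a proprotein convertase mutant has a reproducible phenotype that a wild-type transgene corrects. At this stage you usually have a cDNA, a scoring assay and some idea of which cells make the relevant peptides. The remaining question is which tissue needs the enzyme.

Test rescue from several tissues, then confirm the site by tissue-specific removal.

1. Express the enzyme in peptide-producing cells, its other native tissues and a tissue normally lacking it. Convertases sometimes rescue from a distance, possibly through secretion.
2. Use non-transgenic siblings as negative controls, because any tissue might rescue.
3. Remove the endogenous enzyme from each candidate tissue, because rescue shows only that a source can suffice.

Labs' results differ for unknown reasons, so check your own phenotype. Limited evidence suggests intestine can match or exceed neurons for insulin-dependent dauer formation, while other phenotypes rescue only from particular neurons.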